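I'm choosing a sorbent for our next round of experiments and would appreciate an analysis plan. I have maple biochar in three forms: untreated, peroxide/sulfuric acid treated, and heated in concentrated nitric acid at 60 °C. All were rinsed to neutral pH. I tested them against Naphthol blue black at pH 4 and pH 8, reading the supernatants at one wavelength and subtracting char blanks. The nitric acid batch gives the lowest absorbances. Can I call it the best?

That is the batch I would trust least until you have spectra. Nitric acid can leave biochar releasing brown material even after thorough rinsing. This appears to associate with dye in solution and can push its peak some 35 nm redward. The lower reading resembles adsorption, and a blank without dye cannot reproduce the effect.

For each char at both pH values, prepare a buffer-only extract using your assay's dose and time. Centrifuge it and note any browning. Most importantly, scan each test supernatant, subtract its extract's spectrum, and compare the result with dye alone. Position and shape must agree as closely as your replicates do.

I would also make standards in the solid-free extracts and compare them, blank-corrected, with buffer standards. That check is reasoned from the likely mechanism and is itself unproven.

For combinations that pass, divide the concentration lost by the control concentration and multiply by 100. For any that shift, describe the leaching and displacement and drop them from the ranking. Quantifying those takes a separately validated method, such as chromatography with spike recovery.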